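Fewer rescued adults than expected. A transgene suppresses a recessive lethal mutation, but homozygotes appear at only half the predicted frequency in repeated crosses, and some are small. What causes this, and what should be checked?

The likeliest cause is partial rescue: the transgene supplies too little product, or misses a tissue or stage, so some homozygotes die and others grow poorly. First recheck the prediction, allowing for transgene copy number and linkage. A hemizygous parent passes it to only half its offspring, which could explain a twofold shortfall, though not the small adults.

The causes worth considering, in order, are these:

- Expression is too weak or patchy. If two copies rescue better than one, dose is limiting. Try another insertion, or a genomic construct with native regulatory regions and all isoforms.
- A second harmful mutation is linked to the lethal allele. Test rescue of your allele over an independent null or a deficiency. If survival and size recover, outcross the stock or use that combination.
- The transgene itself is harmful, through overexpression or its insertion site. Carriers with a normal copy of the gene should then also be scarce or small. Use a weaker promoter or another insertion.
- Rescued animals compete poorly or develop late. Reduce crowding and, if these are flies, keep scoring until emergence ends, since early counts miss slow developers.

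The quickest way to separate these is to run the dose comparison and the independent allele cross together, with uncrowded rearing. Aim for enough progeny to expect at least 50 in each rescued class, and compare them with heterozygous siblings carrying the same transgene dose. Score the sexes separately and cross in both directions, because an X-linked transgene from the father reaches only daughters in an XY species. Genotype small and normal survivors with an assay that distinguishes the native locus from the transgene.

If the shortfall persists, genotype successive stages to find when homozygotes disappear, and check transgene expression just before that point. In the uncommon case that the same mRNA encodes a second protein, even a point mutation may lower both, so measure that protein and try a construct with both coding sequences intact. The fallback is a large genomic clone at a defined landing site, or precise repair of the mutation to establish whether it explains the whole phenotype.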